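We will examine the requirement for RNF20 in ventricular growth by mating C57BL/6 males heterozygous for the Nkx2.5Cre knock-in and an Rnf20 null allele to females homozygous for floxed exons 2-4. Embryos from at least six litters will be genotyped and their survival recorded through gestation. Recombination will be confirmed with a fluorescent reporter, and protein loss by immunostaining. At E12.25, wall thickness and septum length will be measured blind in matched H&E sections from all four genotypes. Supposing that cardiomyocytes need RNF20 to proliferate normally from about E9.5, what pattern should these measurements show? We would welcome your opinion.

The expected pattern is a defect confined to the Cre-positive flox/null embryos, roughly a quarter of those conceived. Between E9.5 and E12.25, the compact wall and muscular septum grow largely by cardiomyocyte division, so nearly three days of impaired proliferation should leave a thinner wall and a shorter septum. The other three genotypes retain a working Rnf20 allele and should look broadly alike. Mutants may become underrepresented later in gestation as cardiac output fails, although the timing cannot be predicted from the hypothesis alone.

The knock-in deserves a moment's thought, because it replaces one copy of Nkx2.5, itself a regulator of heart development. To mislead you, that loss would have to impair ventricular growth or survival and be missing from your comparison group. Nkx2.5 heterozygotes are generally viable, with mostly mild atrial septal and conduction abnormalities and only occasional ventricular septal defects. More decisively, your Cre-positive flox/+ littermates carry the same knock-in on the same background, so any effect of Nkx2.5 dosage or Cre itself would appear in them too. The Cre-negative flox/null embryos likewise account for the inherited null allele.

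The straightforward prediction therefore holds. Expect reduced wall thickness and septum length in the conditional mutants against all three control groups, with the difference from Cre-positive flox/+ littermates showing that RNF20 is required for normal ventricular growth.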